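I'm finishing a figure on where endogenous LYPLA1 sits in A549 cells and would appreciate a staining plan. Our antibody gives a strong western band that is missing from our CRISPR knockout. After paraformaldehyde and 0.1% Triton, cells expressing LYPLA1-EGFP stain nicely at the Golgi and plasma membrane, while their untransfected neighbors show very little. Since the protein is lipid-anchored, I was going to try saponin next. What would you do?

Swap the permeabilization step for hot SDS retrieval. After fixation and a 10-minute quench in 50 mM ammonium chloride, leave washed coverslips for half an hour in 10 mM Tris base, 1 mm EDTA and 5% SDS at pH 9.0. Then put the plate at 95°C for five minutes, making sure they stay covered. Let it cool, rinse at least three times in PBS, and block overnight in 0.5% BSA. Give each antibody 30 minutes at room temperature, with three washes afterward.

Those dark neighbors probably contain LYPLA1 with a hidden epitope, which saponin is unlikely to uncover. Overexpressing cells can stain even when the protocol misses normal amounts. I would also set aside the EGFP pattern, since the tag itself seems to drive it. Look mainly for mitochondria, using TOM20 and GM130 co-stains, and make sure those markers tolerate the heat.

Not every lab gets the same answer, so let your knockout decide. Stain it beside parental cells with both Triton and retrieval, trust only signal that it lacks, and back up the location by fractionation.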